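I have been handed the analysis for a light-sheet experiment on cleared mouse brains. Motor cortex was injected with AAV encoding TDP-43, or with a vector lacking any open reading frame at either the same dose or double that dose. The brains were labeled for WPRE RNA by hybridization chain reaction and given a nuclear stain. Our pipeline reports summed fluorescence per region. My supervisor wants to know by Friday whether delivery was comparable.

Before running anything, I should ask what summed fluorescence counts. It counts RNA, and these two RNAs are unlikely to be handled alike. The coding transcript should fill cells. The null should give dim dots, probably because it stays nuclear or decays faster. Even the double-dose null could be dimmer than a TDP-43 cortex that has lost many neurons. The default output could have me reporting a dosing failure that never happened, so I will work from spread.

First, I'll check that the stocks were titered by droplet digital PCR, since qPCR can differ from it about twofold.

Second, I'll write down now that a weaker, punctate null is compatible with equal delivery. I won't normalize outcomes to fluorescence or drop brains at a common brightness cutoff.

Third, I'll reset detection using pilot volumes and uninjected cortex until isolated puncta register above background. This needs the most care, because a detector tuned to filled somata could erase the null's territory.

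Fourth, I'll draw the boundary around labeled cells through evenly spaced optical sections. Coverage is the enclosed volume within motor cortex divided by total motor cortex volume. Positive voxels won't do, as they reward filling.

Fifth, I'll inspect high-magnification fields against the nuclear stain and record which pattern each brain shows. Brightness is useful only among brains given the same construct.

Sixth, if we need to claim equal delivery quantitatively, I'll request vector DNA measurements from cortex collected before degeneration.

Dots across the target would reassure me, and the double dose should reach farther. Missing or misplaced label would send me back to the surgery and staining records. I won't suggest more null to match brightness, since that risks gliosis.

My report should say that the expectation rests on little evidence and gives no fold difference, and that the threshold, coverage and DNA checks have not been formally validated.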